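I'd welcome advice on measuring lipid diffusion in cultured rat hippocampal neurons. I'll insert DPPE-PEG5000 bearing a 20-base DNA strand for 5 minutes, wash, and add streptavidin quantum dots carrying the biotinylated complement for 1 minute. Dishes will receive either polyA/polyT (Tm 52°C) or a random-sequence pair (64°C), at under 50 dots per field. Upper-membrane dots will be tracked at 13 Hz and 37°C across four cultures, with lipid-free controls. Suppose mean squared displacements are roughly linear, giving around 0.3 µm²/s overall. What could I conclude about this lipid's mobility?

Let's sketch what moves: a lipid in the outer leaflet, a flexible PEG spacer, a short DNA duplex and a dot. The membrane is far more viscous than the medium, so the anchor and its surroundings largely set the speed.

Could sequence change that? PolyA/polyT can pair out of register and is less stable, but both linkers have nearly the same size and charge, and both melt well above 37°C. A duplex that separates releases its dot, shortening the track without changing the preceding motion. To alter diffusion appreciably, one sequence would need to stick to the cell surface, which is unlikely for short duplexes on PEG. Our two sets of dishes already let us check that before pooling.

We might also worry that one multivalent dot binds several lipids. Sparse dots don't exclude this, but membrane drag depends only weakly on anchor size, so a few anchors should cause modest slowing. Extensive crosslinking or sticking would give immobile dots or flattening displacement curves, unlike our result. As for measurement noise, 0.3 µm²/s at 13 Hz means steps of about 0.3 µm, well above a rough localization error of a few tens of nanometres, and sparse labelling keeps tracks easy to link.

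We can conclude that the tagged DPPE diffuses approximately freely in the upper neuronal membrane at about 0.3 µm²/s, a plausible value for a dot-labelled lipid, and we would expect both linkers to agree. This describes motion over about 77 ms and longer, so any briefer confinement is averaged into that coefficient.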